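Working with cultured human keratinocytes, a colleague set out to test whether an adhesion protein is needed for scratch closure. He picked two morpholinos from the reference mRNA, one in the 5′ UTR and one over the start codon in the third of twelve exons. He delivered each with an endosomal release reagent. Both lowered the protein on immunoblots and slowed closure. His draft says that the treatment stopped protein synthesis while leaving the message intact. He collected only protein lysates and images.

A reference mRNA sequence omits the introns that are present when a morpholino meets a newly made transcript. Oligos chosen from it can therefore interfere with splicing, and an immunoblot cannot distinguish that from inhibited translation. The claim of an intact message needs RNA data.

He should begin by aligning both targets to the gene. If the start codon oligo falls entirely within exon 3, it may cause that exon to be left out. The UTR oligo could do the same to exon 2. If either crosses an exon boundary, he should count the contiguous matches on each side, since about a dozen can suffice to keep the intron from being removed. That possibility is only sparsely documented, and twelve is not an established threshold.

The essential addition is RT-PCR on cells treated at the concentration and for the time used in the scratch assay. Primers in exons 1 and 4 will reveal skipping as a product shortened by the missing exon. Primers on either side of a targeted junction will reveal retention as a product lengthened by the intron. Human introns are often too long for this, so he will probably need an intronic primer too. A surviving normal band does not exclude a partial effect.

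Because DNA and normal precursor RNA mimic retention, he must show that any such signal survives DNase, needs reverse transcription and rises above that in parallel cultures given a control oligo. He should sequence altered products, checking for a lost start codon or premature stops. He should also quantify normal message against a reference transcript, as unstable products can be nearly invisible.

Provided the oligos do not overlap, their agreement supports a role for the gene, though he should check splicing of its close paralogues. The sentence about an intact message can stay only if the RNA results bear it out.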